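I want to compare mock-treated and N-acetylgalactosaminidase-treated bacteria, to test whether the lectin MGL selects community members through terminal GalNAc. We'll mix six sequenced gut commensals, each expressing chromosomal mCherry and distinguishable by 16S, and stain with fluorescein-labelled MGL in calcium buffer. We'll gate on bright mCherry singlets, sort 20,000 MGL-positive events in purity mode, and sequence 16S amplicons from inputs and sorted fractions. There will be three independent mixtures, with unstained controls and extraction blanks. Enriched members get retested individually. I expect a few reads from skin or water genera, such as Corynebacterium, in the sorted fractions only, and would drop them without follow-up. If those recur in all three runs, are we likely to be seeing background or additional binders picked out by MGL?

Let's see what a Corynebacterium would have to do to be picked out by MGL. It would have to get into your defined mixture, bind the lectin, and pass a bright mCherry gate without carrying mCherry. Autofluorescence is unlikely to get it that far. It could ride along with a red cell, but singlet gating works against that, and both the contamination and the pairing would have to recur in three mixtures.

Now, how much DNA are you collecting? Twenty thousand cells with around five 16S copies each give about 100,000 templates, perhaps 10,000 after a lossy extraction. Just ten to a hundred stray copies from reagents would then make up 0.1 to 1% of the reads. In an input of millions of cells, the same copies would all but vanish. So background should show up in the sorted fractions only.

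Does seeing it three times change anything? The mixtures are independent, but they presumably share a kit, PCR reagents and a sorter, so I'd expect the same genera each time. At a few nanolitres per droplet, you also collect tens of microlitres of sheath fluid, whose DNA arrives regardless of any gate. That means even absence from the extraction blanks wouldn't point to binding. Nor would a shift after enzyme treatment, since the contaminant share moves with DNA recovery.

Could dropping those reads cost you a real result? You know all six 16S sequences, so you shouldn't mistake a member for a skin or water organism. Removing a percent or so barely changes their proportions, and the enzyme comparison and individual retests are what will establish GalNAc dependence.

I'd read a few such reads as background, even in all three runs. Go ahead as planned and drop them without follow-up.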